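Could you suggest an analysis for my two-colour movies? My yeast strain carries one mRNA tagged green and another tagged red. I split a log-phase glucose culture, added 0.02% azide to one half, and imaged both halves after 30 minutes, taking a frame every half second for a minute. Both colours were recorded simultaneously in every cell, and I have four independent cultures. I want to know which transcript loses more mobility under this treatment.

The usual approach is to normalise each transcript to its untreated control and compare the fractional slowing. Its flaw appears when the samples received azide in different ways. Direct addition can slow an mRNP about twice as much as the same dose given in glucose after a sugar-free wash, possibly because it acidifies the cytosol more. A difference in handling can then pass for a difference between particles.

Your two transcripts, however, were recorded in the same cells at the same moment. They shared one delivery, one cytosolic pH and one ATP level, so that problem cannot produce a gap between them. Go ahead with the ordinary comparison.

1. Detect and link particles in each channel, keeping the settings for that channel fixed between treated and untreated movies. Inspect some tracks for linking errors and bleed-through.
2. Calculate the ensemble mean square displacement separately for each colour, condition and culture.
3. Fit a straight line over the first ten lags, from 0.5 to 5 seconds. Leave the intercept free, since the two colours may have different localisation errors. Use the slope as the effective diffusion coefficient K.
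4. For each colour and culture, calculate slowing as 1 − K(treated)/K(untreated). This allows for the transcripts having different mobilities to begin with.
5. Subtract the red slowing from the green slowing within each culture. Plot all four differences and report their mean with a confidence interval. The cultures are your replicates, since tracks from one flask are not independent experiments.
6. State the dose, medium pH and timing in your methods, and say that azide went straight into the growing culture.

A consistently positive difference means that the green transcript loses more mobility under this treatment, and a negative one means that the red does. You need no additional wash arm to answer that question.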